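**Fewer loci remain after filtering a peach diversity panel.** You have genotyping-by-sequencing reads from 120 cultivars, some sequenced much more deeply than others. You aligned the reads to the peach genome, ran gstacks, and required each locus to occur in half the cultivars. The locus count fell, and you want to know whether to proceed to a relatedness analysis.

Proceed as usual. Shared tags can silently disappear when loci are assembled without a genome and merged by cstacks, and that calls for merging the pooled consensus sequences with a second ustacks run. Your loci were matched by their position on the peach genome, so cstacks never handled them and there is no merge to replace. A presence filter normally removes loci that are thinly covered or whose restriction sites occur in few cultivars. Check mapping rates, genotype depth and missing data per cultivar, then estimate relatedness from the filtered SNPs.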